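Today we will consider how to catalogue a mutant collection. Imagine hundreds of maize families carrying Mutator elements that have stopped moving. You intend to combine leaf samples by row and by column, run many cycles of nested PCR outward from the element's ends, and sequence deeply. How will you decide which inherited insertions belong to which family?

Accept reads from either end, and let presence in exactly one row and one column make the call. You may want to insist on both junctions, but that throws away about a quarter of sites. You may want a heterozygote's typical read count, but insertions differ several hundredfold, far beyond what genotype explains. My own view is that terminal-repeat variants and flanking sequences amplify with slightly different efficiencies, which the cycles magnify. The same insertion, when detected in both pools, usually agrees within twofold, though tenfold gaps occur, so don't require agreement either.

Take row and column tissue from leaves on opposite sides of each plant, which we expect to keep a somatic insertion in one pool. Move reverse-read starts eight bases left to allow for the nine-base duplication, add the ends together, and normalize to each pool's total.

Then find out whether this serves your collection. Choose about 20 one-ended or weak calls and about 20 strong, two-ended ones for locus-specific PCR. Use several siblings per call, because many insertions segregate. If both groups confirm about equally, catalogue both. If not, require individual confirmation for the weaker group.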